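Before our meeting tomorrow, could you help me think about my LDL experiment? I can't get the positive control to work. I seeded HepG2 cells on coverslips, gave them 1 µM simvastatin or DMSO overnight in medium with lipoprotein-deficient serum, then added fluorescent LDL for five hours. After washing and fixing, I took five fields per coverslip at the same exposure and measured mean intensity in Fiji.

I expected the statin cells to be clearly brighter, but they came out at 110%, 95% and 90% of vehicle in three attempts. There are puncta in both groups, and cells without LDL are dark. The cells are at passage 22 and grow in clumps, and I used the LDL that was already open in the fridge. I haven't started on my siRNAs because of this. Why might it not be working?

My best bet is that your vehicle cells are already near maximal induction. Lipoprotein-deficient serum and statins both raise LDL receptors through SREBP2, leaving simvastatin little to add. In order, I'd consider:

1. The baseline is too high. Add a full-serum group and a suppressed group given 25-hydroxycholesterol (1 µg/ml) overnight.
2. Five hours is too long. Signal then reflects degradation and dye loss too, so try 5 to 10 µg/ml for one hour in serum-free medium.
3. The LDL has aged. Oxidised or aggregated LDL still makes puncta through other routes. Use a fresh vial, without vortexing or freezing.
4. Clumps are obscuring the difference. Seed single cells on collagen and measure background-subtracted intensity per cell, since field means track coverage.
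5. The statin is weak. Simvastatin lactone needs hydrolysis, so try the activated form or rosuvastatin.

Tomorrow, propose one experiment comparing full serum with deficient serum alone, plus statin and plus sterol, using fresh LDL and the short pulse. Include a 20-fold excess of unlabelled LDL to check specificity, and blot parallel wells for LDLR. If receptor levels change but uptake doesn't, the problem is the probe or imaging.

If deficient serum gives at least twice the suppressed signal, start your siRNAs, with LDLR knockdown as the control. You don't need the statin to work.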